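How much does a culture remember? More than dilution removes, according to my reading. Acinetobacter from a still starter builds far more biofilm on glass than the same strain from a shaken one, although both begin at equal density. Signals exchanged in the still broth probably prepare it to stick.

Yeast seems to remember waiting. Cultures held longer in slow continuous growth can later burn more sugar just staying alive, despite all having reached nominal steady state. That one is unexplained. The common thread is that a standard starting line doesn't make organisms equivalent.

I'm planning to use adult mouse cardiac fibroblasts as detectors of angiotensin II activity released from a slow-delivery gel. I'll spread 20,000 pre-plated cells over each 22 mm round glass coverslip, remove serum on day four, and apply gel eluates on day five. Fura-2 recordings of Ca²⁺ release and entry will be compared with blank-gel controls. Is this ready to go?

My detectors have a past too. Where the microbes had shaking or waiting, mine will have had days at roughly 50 cells/mm². Treating every coverslip alike won't help if they all end up insensitive. And sparse growth is known to make these particular cells myofibroblast-like by about day five, with weaker release and entry that can fall below detection, although the mechanism isn't known. I might call an active eluate inactive.

I'll change the seeding before starting. Each dry coverslip gets 10,000 pre-plated cells in 10 µL, at most about 6 mm wide, followed by 1–2 mL of medium after 1–2 hours of humid attachment. I'll use fields above about 300 cells/mm², and require both release and entry with fresh 100 nM angiotensin II before trusting any negative eluate.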